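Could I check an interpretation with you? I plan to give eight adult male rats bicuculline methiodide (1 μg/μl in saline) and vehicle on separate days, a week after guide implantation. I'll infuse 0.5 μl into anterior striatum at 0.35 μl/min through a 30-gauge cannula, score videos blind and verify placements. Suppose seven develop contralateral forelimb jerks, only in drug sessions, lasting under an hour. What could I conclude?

The obvious reading is that blocking GABA-A receptors in anterior striatum produces transient, tic-like jerks of the opposite forelimb. The side fits the crossed motor pathways, the body part fits the region's forelimb input, and recovery within an hour fits a small dose clearing.

Could the needle or fluid be doing it? For that to work, the same disturbance would have to produce jerks with vehicle, since each rat gets the same cannula, volume and flow rate on both days. In your scenario it never does. Half a microlitre over about 85 seconds is also a routine striatal infusion, and the drug, at roughly 2 mM, barely changes the saline's osmolarity. Damage from a repeat insertion is a poor explanation for brief episodes that track the drug, and alternating the order across rats covers that at no cost.

So the reading holds. With placements confirmed, you could conclude that bicuculline methiodide infused into anterior striatum reliably induces reversible contralateral forelimb jerks (seven of eight rats, versus none with vehicle), consistent with local disinhibition.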